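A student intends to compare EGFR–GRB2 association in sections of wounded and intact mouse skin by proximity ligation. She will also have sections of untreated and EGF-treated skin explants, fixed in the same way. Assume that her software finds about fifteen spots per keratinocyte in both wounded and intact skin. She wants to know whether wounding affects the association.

Question 1. How does a spot count arise?

Nearby antibody probes allow a DNA circle to form, which is amplified and labelled fluorescently. Software then counts the bright objects. Products too close to resolve become a single object, which matters because activated EGFR clusters.

Question 2. Do equal counts establish equal association?

They do not. In cultured cells, STIM1–Orai1 spots can grow on stimulation without becoming detectably more numerous. Other laboratories see their number rise, and the disagreement is unexplained. A missed response is therefore a possibility that she must check in skin.

Question 3. What should she do?

She should stain untreated explants, EGF-treated explants and single-antibody controls together, ideally in three independent experiments, with equal amplification times and unsaturated imaging. For each cell, she needs spot count, intensity and mean area, calculated as total spot area divided by count. Whichever distinguishes the explant groups most reproducibly should be fixed as her primary measure. She should then judge wounding by that measure and present all three.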